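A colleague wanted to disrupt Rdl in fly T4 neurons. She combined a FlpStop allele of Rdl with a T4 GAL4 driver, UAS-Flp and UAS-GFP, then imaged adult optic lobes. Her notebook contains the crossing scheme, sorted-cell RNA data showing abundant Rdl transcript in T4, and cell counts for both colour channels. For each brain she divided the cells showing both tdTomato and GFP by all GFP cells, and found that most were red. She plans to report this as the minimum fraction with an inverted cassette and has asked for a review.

Counts like these arise when GAL4 drives Flp, Flp inverts the cassette, and GAL4 then drives the tdTomato inside it. GFP marks the driver's cells independently, so it supplies the denominator.

Such counts can badly mislead when the cassette lies in a gene that the target cell keeps switched off. A Gad1 or VGlut insertion can stay wholly dark in a cholinergic neuron despite GAL4 and Flp, possibly because the reporter is silenced along with its host. An allele in that position needs testing with a broad driver before anyone calls it faulty.

Here, the RNA data show that T4 expresses Rdl. That fits its cholinergic identity, because Rdl encodes a GABA receptor and does not specify which transmitter a cell releases. The host locus is active, so there is no reason to add a broad-driver cross.

Her analysis stands. She should keep one fraction per brain, report the mean and spread across brains, and describe the result as a lower bound on inversion, just as she intended.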